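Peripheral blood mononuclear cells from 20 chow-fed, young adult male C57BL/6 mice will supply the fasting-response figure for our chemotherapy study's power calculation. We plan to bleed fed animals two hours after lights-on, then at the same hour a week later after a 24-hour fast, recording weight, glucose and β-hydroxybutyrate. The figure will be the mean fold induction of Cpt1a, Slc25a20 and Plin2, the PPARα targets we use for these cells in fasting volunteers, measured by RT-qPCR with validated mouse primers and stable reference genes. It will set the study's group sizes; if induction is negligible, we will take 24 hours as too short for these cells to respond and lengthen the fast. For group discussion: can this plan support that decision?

Sampling at the same hour controls circadian phase, and two hours after lights-on follows the night's feeding, so the baseline is reasonable. A week should allow recovery from a modest bleed, and 20 paired animals should estimate a substantial response adequately. Weight, glucose and β-hydroxybutyrate will establish whether the fast took effect.

The harder question is whether these transcripts report fasting in mouse blood cells as they do in volunteers. Validated primers show that they can be measured, but not that they are inducible. Mouse mononuclear cells are typically much richer in B cells than human preparations, and PPARα expression in lymphocytes is low compared with liver. Nothing stated establishes that the panel transfers between species.

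The fed and fasted samples may also contain different cells. Fasting in mice draws monocytes and lymphocytes out of the circulation to differing degrees. A bulk fold change therefore mixes regulation with cell composition, which could mask or mimic induction despite stable reference genes.

These risks undermine the rule for a negative result. A mouse fasted for 24 hours has largely exhausted its liver glycogen, is ketotic and commonly loses a tenth or more of its weight, a much deeper fast than a day imposes on a person. Flat transcripts in such an animal would point at least as plausibly to unsuitable markers as to insufficient time, and the cells could be responding through other pathways. Lengthening the fast could then burden animals facing chemotherapy without producing a usable signal, while powering on a near-zero figure would inflate group sizes.

The plan therefore cannot support the decision as written. The group should keep the fast at 24 hours and first run a small fed-versus-fasted pilot, profiling expression broadly in sorted blood populations to learn whether these three genes, or others, respond. The 20 mice should then supply the mean and variance for a readout shown to work in mice, and a flat result from the present panel should not trigger a longer fast.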